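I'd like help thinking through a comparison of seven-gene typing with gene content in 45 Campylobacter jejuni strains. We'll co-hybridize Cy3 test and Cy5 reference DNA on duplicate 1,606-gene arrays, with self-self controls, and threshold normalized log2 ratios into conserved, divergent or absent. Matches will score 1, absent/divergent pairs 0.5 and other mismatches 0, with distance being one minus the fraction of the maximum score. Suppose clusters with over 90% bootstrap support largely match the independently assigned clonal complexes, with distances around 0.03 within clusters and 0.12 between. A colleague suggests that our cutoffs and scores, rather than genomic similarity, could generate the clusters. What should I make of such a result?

Each array ratio reflects how well a strain's DNA hybridizes to a gene relative to the reference. Conserved genes sit near zero, absent genes fall well below it, and divergent genes lie between. Self-self controls show the spread due to noise. Moving a cutoff that lies outside this spread mainly reassigns borderline genes, and the half score softens the least certain distinction, between divergent and absent.

For those rules to create clusters, they would have to give particular sets of strains the same wrong calls across many genes. Your distances correspond to roughly 48 full mismatches within clusters and 193 between them, a gap of about 145. The same rules apply to every strain, and random errors near a cutoff would tend to blur groups. Your colleague is right that bootstrap support alone cannot exclude a scoring artefact, because it resamples the same calls. But the clonal complexes come from sequence data that never passed through your thresholds, and arbitrary scoring has no way to reproduce that grouping without real lineage differences in the DNA.

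I would accept the clusters as real. Other reasonable cutoffs would change the exact distances and might move a borderline strain, but are very unlikely to erase a fourfold separation. Strains in the same clonal complex share more similar content of the arrayed genes, so seven-gene typing is a good, though imperfect, predictor of that content.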